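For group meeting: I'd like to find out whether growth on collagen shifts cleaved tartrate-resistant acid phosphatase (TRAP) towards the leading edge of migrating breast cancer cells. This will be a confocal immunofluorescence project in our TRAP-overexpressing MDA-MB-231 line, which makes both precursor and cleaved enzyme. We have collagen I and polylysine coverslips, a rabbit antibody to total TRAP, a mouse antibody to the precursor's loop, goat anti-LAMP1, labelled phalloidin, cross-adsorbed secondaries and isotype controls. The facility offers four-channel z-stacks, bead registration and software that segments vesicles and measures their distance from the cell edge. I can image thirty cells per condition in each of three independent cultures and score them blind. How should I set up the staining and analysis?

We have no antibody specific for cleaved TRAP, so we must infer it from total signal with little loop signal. Could a vesicle look like that without any cleavage? Fixed protein can keep much of its folding and its binding partners, so the loop might be present but hidden in some compartments. We would then map precursor and call it product. Isotypes wouldn't reveal this, and neither would a whole-cell blot of our line, which unfolds the protein and loses its location.

We'll first find cells with precursor but no detectable cleaved TRAP on a reducing blot, trying the parental line, and stain them identically beside ours. If they also have loop-poor vesicles, we'll leave the form unassigned and report only total TRAP and accessible loop. If such vesicles appear only alongside cleavage, the assignment gains support.

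For the coating comparison, we'll image all three antibodies and phalloidin at fixed settings, segment on total TRAP and assign fronts blind from actin. We'll measure forward bias relative to cell length and to LAMP1, treating the three cultures as our replicates.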